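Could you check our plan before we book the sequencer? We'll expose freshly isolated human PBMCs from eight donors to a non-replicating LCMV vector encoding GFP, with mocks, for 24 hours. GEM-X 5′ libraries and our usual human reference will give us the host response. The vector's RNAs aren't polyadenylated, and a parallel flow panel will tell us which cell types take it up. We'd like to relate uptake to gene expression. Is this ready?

People often worry about losing fragile myeloid cells on thawing, but yours are fresh.

I'd look again at handing one measurement to a separate assay when its target merely lacks the first assay's capture tag. Selection by base pairing can admit untagged molecules too. They are then sequenced and silently dropped, because software counts only what it has been told exists.

Your oligo-dT libraries may well contain vector RNA that the human reference would discard. You would be left correlating flow percentages with expression across donors, when you might have had vector status and host response in the very same cell.

For replication-competent LCMV and Pichinde vectors, the standard 5′ kit detects the RNA in around a third of monocytes after a day at a multiplicity of one. It possibly primes within the transcripts, but nobody has established that. Your non-replicating vector may give a different yield, so don't budget on that fraction.

Pilot one donor before committing all eight. Keep the supplied primer and obtain at least 30,000 reads per cell. Add GFP and whichever of NP, GP, L and Z your construct retains to the reference as annotated coding sequences, and align the mock to it too. Check empty droplets for ambient vector RNA, and compare positive fractions by cell type with your flow panel. If the patterns agree and the mock is clean, run the rest that way without custom primers.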